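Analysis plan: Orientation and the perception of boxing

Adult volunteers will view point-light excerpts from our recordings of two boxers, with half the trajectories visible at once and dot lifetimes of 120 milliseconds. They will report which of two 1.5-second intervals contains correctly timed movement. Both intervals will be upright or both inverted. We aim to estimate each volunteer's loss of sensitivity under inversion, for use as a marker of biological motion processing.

Thresholds in this task arise from whatever visibly separates the target from its foil. If limbs are shifted intact, both probably continue to look human, and inversion leaves the threshold nearly unchanged. Our primary condition will therefore desynchronize joints within limbs.

All figures will be headless, with three randomly selected three-joint limbs. Each foil will come from an independently selected segment of duration S. At strength k, we will sample three offsets uniformly from −kS/2 to +kS/2 and permute that one set afresh over the joints of each limb. The control will assign one offset to each entire limb, equating total perturbation.

We will run a staircase for every combination of scheme and orientation, and fit k at 75 percent correct. The outcome is each volunteer's inverted threshold divided by their upright threshold. We predict about two in the primary condition and about one in the control, so the schemes will not be pooled.

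Inverted thresholds should agree across schemes. If they differ, we will look for low-level cues or unmatched scrambling before interpreting the ratios.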